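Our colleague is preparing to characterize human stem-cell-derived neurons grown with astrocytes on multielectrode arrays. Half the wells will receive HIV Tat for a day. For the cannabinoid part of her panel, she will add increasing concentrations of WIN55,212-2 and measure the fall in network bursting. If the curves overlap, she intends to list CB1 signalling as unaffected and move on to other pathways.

Add wells for a 2-AG concentration series and for THC, with and without Tat, before listing CB1 as unaffected. Overlapping WIN55,212-2 curves establish only that this drug still works.

In cultured rat hippocampal neurons, Tat in at least one of its forms produces exactly that overlap at excitatory synapses, while 2-AG potency drops to about a quarter and most THC inhibition disappears. Reports from different groups conflict, and nobody should assume that human neurons follow suit, so her plates should provide the test.

She should first find the half-maximal 2-AG concentration in control wells, then cover at least tenfold on either side in both groups. A top dose alone may suppress activity well despite reduced sensitivity. THC can be tried at 0.1–1 µM, provided controls respond measurably. Each well should be normalized to its own baseline. Bursting mixes excitatory and inhibitory effects, so any mismatch deserves follow-up with evoked excitatory currents.

I would approve the expanded plate layout, with the entry "unaffected" reserved for normal responses to all three drugs.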